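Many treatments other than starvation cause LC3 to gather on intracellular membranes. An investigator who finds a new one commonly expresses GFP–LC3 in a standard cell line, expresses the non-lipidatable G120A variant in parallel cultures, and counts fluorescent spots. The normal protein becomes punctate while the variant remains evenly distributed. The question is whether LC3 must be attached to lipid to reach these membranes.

This comparison cannot distinguish a requirement from a preference. Wild-type cells supply their own lipidated LC3, which may occupy sites the variant could otherwise use. G120A can therefore remain diffuse in such cells yet form puncta under the same treatment once ATG5 is deleted. Equalizing reporter expression leaves this difficulty intact.

Express the two reporters separately in parental cells and in an ATG5 knockout that shows no LC3-II after chloroquine. Expose all four combinations to vehicle, the treatment, or two hours of starvation, which should mobilize only the normal reporter in parental cells. Within each combination, calculate induction as treated minus vehicle puncta per cell. This allows for the p62 aggregates that knockouts accumulate.

Induction of both reporters in the knockout shows that lipidation is dispensable. Induction confined to normal GFP–LC3 in parental cells supports a requirement, provided the target membranes survive the deletion. A knockout response from the normal reporter alone suggests residual or ATG5-independent lipidation.

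Evidence for this masking is narrow, and its mechanism is unproven. Corroborate recruitment by colocalization with a membrane marker and by treatment-dependent retention of endogenous LC3-I after saponin extraction.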